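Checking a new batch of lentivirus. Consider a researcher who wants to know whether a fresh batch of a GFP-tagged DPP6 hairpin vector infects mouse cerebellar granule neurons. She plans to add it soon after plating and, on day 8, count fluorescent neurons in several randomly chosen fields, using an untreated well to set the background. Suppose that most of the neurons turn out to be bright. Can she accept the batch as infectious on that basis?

She can. Day 8 is a poor time to judge how strongly DPP6 knockdown affects resting conductance, because the change in these neurons is much greater at about two weeks. Here, however, the question concerns delivery, and no electrical property is being measured. Fluorescence above background in most neurons shows that the vector has entered them and is expressing its reporter. Another week of culture is unnecessary for that conclusion. She should divide the number of fluorescent neurons by the total counted, record that fraction and accept the batch as infectious.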